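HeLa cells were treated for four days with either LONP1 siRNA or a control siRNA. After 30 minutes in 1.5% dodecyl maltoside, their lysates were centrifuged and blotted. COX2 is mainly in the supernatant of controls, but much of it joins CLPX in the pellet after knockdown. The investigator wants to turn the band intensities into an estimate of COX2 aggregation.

Write total COX2 as T = E + D + R, where E is extracted by detergent, D sediments but is easily dispersed, and R is resistant. The existing blot measures

u = pellet/(pellet + supernatant) = (D + R)/T.

A large u could mean mostly D or mostly R, and replication cannot separate them. A second measurement must remove D.

Split fresh lysates and sonicate one half in the detergent, before spinning, beginning with eight 5-second pulses on ice. Centrifuge both halves at 20,000 × g for 15 minutes at 4°C, then blot equivalent portions. Add pulses until the COX2 share plateaus, provided knockdown CLPX stays pelleted and SOD2 and VDAC are extracted. The sonicated share is then

s ≈ R/T, so u − s ≈ D/T.

Aggregation is supported when s(knockdown) exceeds s(control). COX2 can be largely released even while CLPX stays insoluble, reversing the initial interpretation. In that event, call it detergent-insoluble but sonication-sensitive. D could contain loose aggregates or unextracted membrane, so its release does not establish correct folding.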